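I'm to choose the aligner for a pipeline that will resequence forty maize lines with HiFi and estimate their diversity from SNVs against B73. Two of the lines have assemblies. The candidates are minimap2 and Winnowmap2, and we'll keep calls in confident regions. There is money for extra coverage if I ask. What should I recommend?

Each library samples a whole genome, including stretches with no one-to-one partner in B73. Reads from those stretches can settle in my confident regions and produce SNVs that I would count as diversity. Buying depth could make that worse.

My default is minimap2. Winnowmap2 keeps pace in humans, yet trails on plant small-variant F1 when truth is built with minimap2, for reasons still unresolved.

The bigger job is finding out what stray reads cost us. For each assembled line, I'll build dipcall truth and simulate 10-fold and 30-fold HiFi reads with PBSim3 and ccs. Knowing their origins, I can make a second set containing only reads with more than half their bases from one-to-one regions. Both sets go through both aligners genome-wide, and I'll score one chromosome.

If precision comes back with filtering, I'll test whether stricter masks or a closer reference help. If it stays low, I'll examine truth, dosage and indel artifacts. Should an aligner gap outlast filtering, I'll review settings and truth-set bias before making my recommendation final.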